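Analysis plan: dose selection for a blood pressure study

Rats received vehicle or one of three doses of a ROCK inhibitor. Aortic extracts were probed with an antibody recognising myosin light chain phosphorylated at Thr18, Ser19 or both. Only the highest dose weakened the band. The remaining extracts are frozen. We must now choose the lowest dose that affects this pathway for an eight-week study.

Choosing the highest dose could overshoot. Lower doses may convert doubly phosphorylated light chain into singly phosphorylated protein, which the antibody still detects.

To check, we will digest the extracts, keeping both sites and the epitope together, and add equal amounts of heavy standards for each form to every digest. We will capture the peptides with that same antibody and separate them by mass spectrometry. Each form's endogenous/standard ratio will be divided by the vehicle ratio and corrected for total light chain. We will report both forms and advance the lowest dose that reproducibly reduces the double form.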